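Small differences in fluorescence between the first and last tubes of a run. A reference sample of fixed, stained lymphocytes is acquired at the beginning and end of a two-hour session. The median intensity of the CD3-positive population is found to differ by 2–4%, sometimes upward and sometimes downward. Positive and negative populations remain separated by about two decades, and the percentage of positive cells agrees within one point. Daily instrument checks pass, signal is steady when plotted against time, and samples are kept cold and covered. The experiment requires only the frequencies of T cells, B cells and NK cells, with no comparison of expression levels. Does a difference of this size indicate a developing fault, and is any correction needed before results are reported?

No. A difference of 2–4% in median intensity over two hours is ordinary measurement variation, and the results can be reported without correction.

Small fluctuations in laser output, temperature and fluidics readily produce changes of this size, as does sampling a different set of cells each time. A developing fault would more typically cause a shift that grows or keeps the same direction, broader peaks, or an unstable signal against time. Here the direction varies, the time trace is steady and the daily checks pass.

The shift is also far too small to affect the measurement required. Populations two decades apart differ about a hundredfold, so moving one by a few percent carries virtually no cells across a gate placed between them. Agreement within one percentage point confirms this and is consistent with counting statistics. With 10,000 lymphocytes and 70% T cells, two acquisitions of the same tube will differ by up to about 1.3 points 95% of the time by chance alone. Rescaling the intensities would leave the frequencies essentially unchanged.

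The same settings and gates can therefore be used throughout, with the usual visual check of each sample. The CD56 gate deserves the closest look, because dim NK cells sit nearer the negative population than CD3-positive cells do. A convenient check on the final figures is that T, B and NK cells together account for roughly 95–105% of the lymphocyte gate.

It is worth keeping the beginning and end reference tubes and logging their values, since these establish the normal range for the instrument. Investigation would be warranted if shifts became consistently one-directional or exceeded roughly 10%, if frequencies differed by more than counting error, or if daily checks began to fail. For the present work, it is enough to record that reference sample frequencies agreed within one percentage point across the session.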